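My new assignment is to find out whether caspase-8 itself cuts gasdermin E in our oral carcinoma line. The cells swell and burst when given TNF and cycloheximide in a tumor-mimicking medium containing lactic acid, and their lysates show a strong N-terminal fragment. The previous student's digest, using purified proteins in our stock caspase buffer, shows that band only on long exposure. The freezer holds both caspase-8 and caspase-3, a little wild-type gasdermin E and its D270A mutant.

I should run the digest at pH 7.4, 7.0 and 6.5 before using any protein on a titration. Lactic acid can acidify these cells, so further digests in stock buffer could keep underestimating the reaction. Caspase-8 cleavage of gasdermin E improves markedly at pH 6.5 and may make caspase-3 dispensable in acidified cells. With no rate constants or mechanism established, I want to see it myself.

I will adjust MES and HEPES reaction buffer at 37 °C, then incubate 2 µM substrate with and without 100 nM caspase-8. Aliquots from 0, 30 and 120 minutes will give me the fraction cleaved. D270A and a caspase inhibitor should each erase the band at 6.5. Caspase-3 on gasdermin E, and caspase-8 on a known substrate, will run at both ends of the range.

Afterwards I will measure cytosolic pH during treatment and match my buffer to it. Since both caspases cut at Asp270, I need separate knockdowns to assign the cellular fragment. My report will tie each claim to the pH tested.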